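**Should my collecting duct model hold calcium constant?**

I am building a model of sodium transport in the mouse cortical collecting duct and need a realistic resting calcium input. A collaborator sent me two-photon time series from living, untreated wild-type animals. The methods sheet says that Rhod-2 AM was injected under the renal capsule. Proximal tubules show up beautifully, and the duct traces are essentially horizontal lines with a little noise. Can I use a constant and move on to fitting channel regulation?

**Best answer**

Horizontal traces like these typically arise when dye placed under the capsule enters proximal tubules but leaves collecting ducts almost empty. Your duct regions are then measuring background, which cannot justify a constant input. The evidence for this is qualitative, so ask whether those cells are any brighter than ducts far from the injection.

Request new recordings loaded by micropuncture, since adding an anion transport blocker will not fix the problem. Your collaborator can start with 100–200 µM Rhod-2 AM, slowly infused into superficial distal tubules or the interstitium beside them. After about half an hour, they should confirm cytoplasmic labelling and continuing luminal flow, then image at around 1 Hz.

For each cell, calculate (F − background)/(F₀ − background), taking F₀ between peaks. Expect some cells to oscillate to about three times their resting fluorescence without any drug, probably through flow-driven purinergic signalling.

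Test your model with both steady and pulsed inputs, using the measured peak timing. Do not equate threefold fluorescence with threefold concentration, and leave the proportion of active cells adjustable, because patchy loading makes it uncertain.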